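Providing food doesn't guarantee providing everything a living thing needs. Consider retinal pigment cells under red light in clear buffer. Given pyruvate, their nitric oxide signal rises. Given no fuel, it doesn't move, and given succinate, it falls, possibly because the fuels enter respiration at different points.

Now consider mouse pups separated from their mothers and weaned early. On recovery gel alone, they are light and high in stress hormone, but on moistened chow they are nearly normal. The gel possibly leaves them malnourished. In both cases, we could credit to the subject or treatment what depends on the menu.

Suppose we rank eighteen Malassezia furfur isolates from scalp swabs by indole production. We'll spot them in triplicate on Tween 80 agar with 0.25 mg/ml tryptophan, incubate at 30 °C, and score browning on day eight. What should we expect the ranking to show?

We are asking for extra work on a spare diet, and anything missing from such a diet can cap performance. The agar is our buffer or gel, and browning is our response. Unlike the pups' hormone, it will err low: some capable isolates may look weak, and we can't say which.

Pigmentation in this yeast depends on strain, carbon and inorganic sulfur as well as nitrogen. Tween 80 agar has no added sulfur, a plausible but unproven reason why it underrates producers. So screen on peptone-free mDixon, with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, and photograph on days four and eight. Then retest every pale isolate on a glucose, salts and lipid medium containing sulfate, allowing about ten days.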